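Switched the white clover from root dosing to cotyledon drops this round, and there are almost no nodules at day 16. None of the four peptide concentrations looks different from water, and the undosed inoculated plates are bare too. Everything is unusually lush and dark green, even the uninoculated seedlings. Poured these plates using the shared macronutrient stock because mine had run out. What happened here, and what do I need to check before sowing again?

My best bet is that the shared stock contains nitrogen. A few millimolar nitrate or ammonium can strongly suppress clover nodulation, and it would explain why even the uninoculated seedlings are lush and dark green. Since the undosed plates are bare too, the cotyledon drops aren't the cause, and this round can't tell you whether they work.

Check the recipe with whoever made the bottle, looking for potassium nitrate, calcium nitrate or ammonium salts, and confirm the dilution. Full-strength MS, for example, supplies about 60 mM nitrogen. If the record is unclear, use nitrate and ammonium test strips on the stock at working strength. Then make fresh nitrogen-free medium, such as Fåhraeus, or your usual recipe.

If the stock is clean, check whether nitrogen came in with another solution or a different agar. A failed inoculum is a distant second, because it should leave plants pale, though excess nitrogen could be hiding it. Streak your clover strain from the freezer onto yeast mannitol agar and inoculate from a fresh culture.

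If you find the nitrogen, go straight to resowing. Otherwise, save your peptide and first compare fresh and shared stocks, each with and without rhizobia, on about three plates apiece. Expect nodules within 7 to 14 days of inoculation. Nodules only on fresh medium implicate the shared stock, while none on either means you should try a proven culture and check that the pH is around 6.5. You can also move a few current seedlings onto nitrogen-free plates to see whether they recover nodulation, though they won't give usable peptide data.

In the repeat, include your previously effective root dose as a positive control, so that a negative cotyledon result means something. If your peptide is a CEP, make sure the cotyledon series reaches 10 nM and below, since a root-strength dose may be too high to promote nodulation from the shoot. Keep the drops around 2 µl and let them dry before standing the plates up, so peptide doesn't run onto the agar. Uninoculated seedlings turning pale by two to three weeks will confirm that the medium is right.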